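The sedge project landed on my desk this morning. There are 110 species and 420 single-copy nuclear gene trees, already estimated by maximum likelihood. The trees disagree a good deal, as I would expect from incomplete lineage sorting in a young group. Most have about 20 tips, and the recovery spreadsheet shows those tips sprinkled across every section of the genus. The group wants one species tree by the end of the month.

My reflex is hybrid weighted ASTRAL, but 20 tips out of 110 means that 82% of species are missing per gene. Its edge over plain ASTRAL-III holds for random losses of 20–60% and can turn into a deficit around 80%. Messy gene trees aren't reason enough to weight.

Does the pattern change anything? If each gene covered just one clade, I'd lean toward support-weighted ASTRID. These tips are sprinkled everywhere, so I need three runs: Asteroid, unweighted ASTER and ASTRAL-III. I'll feed them the trees as first estimated, since adding supports can arbitrarily resolve polytomies among identical sequences.

I expect Asteroid to be closest, and I'll mark every clade on which the three disagree. I should also recount after any pruning. Beyond 90% missing, ASTRAL-III may lag badly unless I give it Asteroid's splits to search.

The reversal is unexplained and rests on little evidence, and we're near the line. If the choice affects our conclusions, I'll simulate genes with our gaps, re-estimate their trees and supports, and compare each method's Robinson–Foulds error.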